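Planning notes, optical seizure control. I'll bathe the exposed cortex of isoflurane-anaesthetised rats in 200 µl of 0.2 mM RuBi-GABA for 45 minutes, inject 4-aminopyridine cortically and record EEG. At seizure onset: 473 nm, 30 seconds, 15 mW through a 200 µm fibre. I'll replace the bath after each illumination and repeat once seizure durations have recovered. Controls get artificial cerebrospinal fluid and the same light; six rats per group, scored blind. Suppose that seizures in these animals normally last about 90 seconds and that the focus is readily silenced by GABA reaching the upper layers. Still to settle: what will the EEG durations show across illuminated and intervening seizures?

Let's first check that we can release enough GABA. We have 40 nmol of cage and roughly 60 nmol of photons per second. A millimetre or two of this bath absorbs only a modest fraction, so light reaches the loaded upper cortex, where we should release tens of micromolar GABA within seconds. Given this focus's sensitivity, that should suffice.

Could we instead shorten seizures by injuring the cortex? We have roughly 50 W/cm² at the fibre tip, but the beam spreads, and 15 mW for 30 seconds should warm tissue by only a degree or two. Our light-only controls cover that effect. They don't cover ruthenium photoproducts, but the metal remains complexed, its concentration is at most 0.2 mM, and we replace the bath. Damage sufficient to silence the focus is unlikely and would cause lasting suppression, whereas uptake and washout clear GABA within minutes.

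We should therefore see illuminated seizures in RuBi-GABA rats end well short of 90 seconds, probably during the light pulse. Intervening seizures should return to about 90 seconds, perhaps after brief residual shortening, while controls stay near 90 seconds throughout. Provided we replenish with fresh RuBi-GABA, the shortening should recur with each illumination.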